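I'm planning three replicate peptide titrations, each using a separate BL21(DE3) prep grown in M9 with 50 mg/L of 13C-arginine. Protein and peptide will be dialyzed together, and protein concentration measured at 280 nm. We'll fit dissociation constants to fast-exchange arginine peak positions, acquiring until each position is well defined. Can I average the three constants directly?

Buffer mismatch is what usually spoils titrations, but your shared dialysis takes care of it.

You are feeding a modest dose to cells with their own supply, so label may be diluted unevenly between batches. Arginine incorporation can be sigmoidal despite feedback inhibition: low up to about 40 mg/L and above 85% at 80–120 mg/L, for uncertain reasons. Labs' results are mixed, so anyone comparing absolute intensities should check enrichment.

You, though, are fitting positions. Labeled and unlabeled molecules bind essentially alike, and absorbance counts both. Lower enrichment would lengthen acquisition without moving the binding curve. Keep your plan, make the usual check that each fit is good, and report the mean and spread of the three constants, with no enrichment correction.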